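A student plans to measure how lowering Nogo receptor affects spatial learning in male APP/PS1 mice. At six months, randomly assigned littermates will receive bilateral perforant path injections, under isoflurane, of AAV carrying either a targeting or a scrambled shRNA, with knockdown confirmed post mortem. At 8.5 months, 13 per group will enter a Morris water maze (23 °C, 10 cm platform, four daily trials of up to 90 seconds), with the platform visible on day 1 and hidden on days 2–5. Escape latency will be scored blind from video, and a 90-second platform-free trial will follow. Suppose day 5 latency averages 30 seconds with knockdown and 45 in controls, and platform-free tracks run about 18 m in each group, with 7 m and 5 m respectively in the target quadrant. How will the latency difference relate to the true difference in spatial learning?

Escape latency depends on both how directly a mouse travels and how fast it swims, so the first question is whether knockdown simply made faster swimmers. To cover the same route in 30 seconds instead of 45, the treated mice would have to swim 50% faster. The platform-free trial shows no such difference: both groups cover about 18 m in 90 seconds, or 0.2 m per second. At that speed, the day 5 latencies correspond to paths of roughly 6 m with knockdown and 9 m in controls, so the treated mice are taking shorter routes.

Where they search when the platform is gone indicates that this advantage is spatial. Knockdown mice swim about 39% of their distance in the target quadrant, whereas controls swim about 28% there, close to the 25% expected by chance. Surgery, anaesthesia, viral exposure and water temperature are shared by the randomised groups, and scoring is blind, so these give neither group an advantage. The precision of the estimate will depend on the spread among the 13 mice in each group.

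The 15-second latency difference should therefore fairly reflect the true difference in spatial learning, with the knockdown mice having learned the platform's location better and reaching it by routes about a third shorter.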